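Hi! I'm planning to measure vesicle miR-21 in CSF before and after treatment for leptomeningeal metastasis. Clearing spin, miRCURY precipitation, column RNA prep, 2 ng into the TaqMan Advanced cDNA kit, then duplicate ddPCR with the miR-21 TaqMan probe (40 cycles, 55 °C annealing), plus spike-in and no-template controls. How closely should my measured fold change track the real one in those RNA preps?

The TaqMan Advanced chemistry was designed for mature miRNA from tissue and biofluids. It needs a 5′ phosphate for ligation and a 3′ hydroxyl for tailing, and column-purified CSF miR-21 has both. Ligation and preamplification biases depend mainly on sequence, so they largely cancel when miR-21 is compared with itself.

Scarce input could allow nonspecific products to amplify, but a false positive droplet requires both amplification and cleavage of the miR-21 probe. Background would need to reach about a quarter of the lower signal to shrink a true twofold change to 1.8-fold. That is unlikely for a relatively abundant miRNA, and the no-template controls will reveal reagent background.

Abundance could instead saturate the droplets after the kit's preamplification, at roughly 100,000 copies per well. This is readily seen as a lack of negative droplets and is resolved by dilution.

The measured fold change should therefore track the real one closely, as a rough estimate within 20–30%, with cDNA diluted into the countable range. Twofold changes should be clear. With fixed input, the result describes miR-21 per 2 ng of recovered RNA, and is only as accurate as that input measurement.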